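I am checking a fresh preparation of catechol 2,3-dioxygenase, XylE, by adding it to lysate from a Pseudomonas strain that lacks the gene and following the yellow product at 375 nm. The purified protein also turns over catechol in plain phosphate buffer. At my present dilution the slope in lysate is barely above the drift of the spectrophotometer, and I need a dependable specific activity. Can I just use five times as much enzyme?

Yes, use five times as much. Adding oxygenase can backfire when it depends on a lysate for separate partners, such as a ferredoxin and a coupling protein, because the surplus probably ties them up in incomplete complexes. Your enzyme works in plain buffer, however. It is a single-component dioxygenase and takes no partners from the lysate, so there is no reason to cap its dose relative to lysate protein.

Keep the lysate and catechol concentrations constant and use air-saturated buffer. Run the fivefold dose, half of that dose and a blank containing lysate without enzyme. Fit the early, straight part of each trace, before substrate or oxygen runs low, and subtract the blank slope.

Convert absorbance per minute to product per minute using the path length, the assay volume and the extinction coefficient at your pH. Then divide by the milligrams of enzyme added. The two doses should give about the same specific activity. If the faster trace bends too soon to fit, use the slower one.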